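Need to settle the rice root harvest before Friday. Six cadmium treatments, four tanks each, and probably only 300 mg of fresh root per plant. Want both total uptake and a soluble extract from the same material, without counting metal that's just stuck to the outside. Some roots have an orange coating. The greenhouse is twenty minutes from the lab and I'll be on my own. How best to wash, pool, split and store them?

Pool by tank, wash and split at the greenhouse, and freeze there. Four or five plants per tank gives 24 samples of 1.2 to 1.5 g, with four true replicates per treatment.

Rinse the intact roots in deionised water, soak for 15 minutes in ice-cold 5 mM calcium chloride with one change, then rinse twice and blot consistently. Use about 100 mL of fresh solution each time. Ten minutes in 5 to 10 mM disodium EDTA is a stronger alternative for high cadmium doses, but carries more risk of leakage. Use the same wash throughout.

The orange coating is almost certainly iron plaque, which can retain cadmium through either wash. Dithionite-citrate-bicarbonate (DCB) removes it but can leach internal metal, so keep it away from roots intended for the soluble extract. Score the colour and treat a separate fresh portion from every tank that day. The usual recipe is 30 mL of 0.03 M sodium citrate and 0.125 M bicarbonate with 0.5 g of fresh dithionite, for an hour at room temperature. Measure iron and cadmium in the liquid, the rinsed roots and a reagent blank. Stripped and unstripped roots then bracket true uptake.

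Cut each washed pool into 1 cm pieces, mix, and weigh about 300 mg for total cadmium, 300 mg for DCB and two 300 mg portions for extraction. Freeze the last two in liquid nitrogen or on dry ice, and store at −80 °C. Carry the others on ice, keeping the DCB portion unfrozen so that it doesn't leak. Dry roots for digestion at 65 °C to constant weight. Record whole-pool root weight and keep the shoots too, since whole-plant uptake includes them.

Working alone, label and preweigh tubes the day before and rehearse on a spare plant. Harvest in four rounds of one tank per treatment, staggering starts by about ten minutes, so that time of day cannot masquerade as a treatment effect. Allow about six hours.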